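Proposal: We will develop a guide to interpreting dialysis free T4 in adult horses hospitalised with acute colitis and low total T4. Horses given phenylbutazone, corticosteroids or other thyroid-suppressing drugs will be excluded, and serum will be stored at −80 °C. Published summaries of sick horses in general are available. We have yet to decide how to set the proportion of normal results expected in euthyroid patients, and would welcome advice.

Review: Most readers will ask about medication, which your exclusions already address. I would look instead at eligibility, which depends on a quantity linked to the outcome. Whenever subjects enter because one value is low, related values tend to be low too, and summaries that include everyone else promise too many normal results.

Your published summaries presumably include horses with normal total T4. A guide based on them could make an ordinary response to colitis look like thyroid disease.

For horses this is my suspicion, drawn from dogs. There, figures covering all sick animals overstate normal dialysis free T4 in euthyroid animals with low total T4, whose rate lies anywhere between 41% and 97%. Even the canine evidence is mixed, with no settled explanation, and the same sera can give very different proportions under different measurement conditions. Please do not adopt those numbers as equine limits.

Instead, ask your laboratory for results from sick euthyroid horses with low total T4 and similar illness severity. If it has none, run a pilot with one admission sample per horse, one kit and a single thaw. Comparing that proportion, with its exact binomial interval, against the general figure should show whether the gap matters. Establish thyroid status by retesting after recovery, provisionally two to four weeks after discharge as in dogs, and classify no horse as hypothyroid from its admission values alone.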